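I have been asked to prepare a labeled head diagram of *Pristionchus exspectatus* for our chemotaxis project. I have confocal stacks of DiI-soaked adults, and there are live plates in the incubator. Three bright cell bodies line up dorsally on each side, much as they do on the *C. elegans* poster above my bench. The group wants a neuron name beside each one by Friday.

First I must trace the axons and find ADL. I am looking for the one that skips the amphid commissure, enters the nerve ring from the side and forks dorsally and ventrally. That route gives me an identity independent of which neighbors happen to stain.

The resemblance to the poster cannot do that. If one neuron loses uptake and another gains it, I still see three. This seems to have happened in *P. pacificus*, where the row is probably ADF, ASK, ADL, so the poster's ASK, ADL, ASI would be wrong throughout.

If ADL comes last in my row, I will pencil in ASK and then ADF going forward. I will then examine the front cell for two cilia on a swollen base, remembering that bundled cilia can look single.

I will also stain a separate batch with DiO. It picks out ADL within the *P. pacificus* row, but I must check that against axons here, since even a close relative needs its own map. The diagram will mark the names as provisional.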